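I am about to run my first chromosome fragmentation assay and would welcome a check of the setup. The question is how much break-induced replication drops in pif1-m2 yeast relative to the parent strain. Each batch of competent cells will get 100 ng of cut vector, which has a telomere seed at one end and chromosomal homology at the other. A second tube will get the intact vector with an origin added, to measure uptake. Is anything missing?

You need a different uptake control: a CEN/ARS plasmid with the same marker and no telomeric sequence. Your intact vector requires no repair, but it keeps the seed, and such a circle may yield no pif1-m2 colonies, leaving nothing to divide by. The seed's role is likely but untested, so try both circles in a pilot.

Give the second tube 100 ng of the seed-free plasmid. Correct each count for the fraction plated, then divide cut-vector colonies by control colonies. Treat the parent identically, since ratios based on different plasmids are not comparable.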